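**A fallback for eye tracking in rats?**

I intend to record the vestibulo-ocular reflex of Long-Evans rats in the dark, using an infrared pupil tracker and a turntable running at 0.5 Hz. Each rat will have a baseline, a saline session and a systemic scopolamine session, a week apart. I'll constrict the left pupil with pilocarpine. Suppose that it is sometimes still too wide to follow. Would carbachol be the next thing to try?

**Best answer**

Both candidates work through a receptor that your experiment shuts off. Swapping one agonist for another leaves you competing with the same blocker, and pushing the dose invites effects elsewhere in the body. Where two muscles oppose each other, you can relax the other one instead.

Scopolamine blocks the muscarinic sphincter and leaves the adrenergic dilator pulling. I would therefore expect your missing data to cluster in the very sessions you care about.

In mice, pilocarpine alone is reportedly inadequate under scopolamine, and the working answer is to add brimonidine 0.2%/timolol 0.5%, whose brimonidine curbs noradrenaline release. For rats that is only a lead. Test it by measuring pupils in darkness after scopolamine, with pilocarpine alone and with both drops. If it transfers, the pair should give smaller pupils that remain trackable throughout. Find the lowest effective dose, watching alertness, temperature and heart rate, since absorbed drops can sedate and slow the heart. Then use that regimen in all three sessions.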